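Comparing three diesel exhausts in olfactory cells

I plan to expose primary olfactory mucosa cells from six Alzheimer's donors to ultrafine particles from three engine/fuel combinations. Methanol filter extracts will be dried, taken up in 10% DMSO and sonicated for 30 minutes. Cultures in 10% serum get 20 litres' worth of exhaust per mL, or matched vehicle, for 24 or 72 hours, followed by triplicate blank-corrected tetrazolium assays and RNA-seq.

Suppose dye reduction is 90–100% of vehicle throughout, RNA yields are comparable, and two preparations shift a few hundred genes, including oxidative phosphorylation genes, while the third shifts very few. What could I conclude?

The key detail is that dye reduction stays at 90–100% of vehicle, even at 72 hours. Oxidative phosphorylation genes can shift when cells are dying, so it is natural to ask whether this dose is simply lethal. For that to explain the result, you would expect substantial cell loss or failing metabolism, which should lower both the tetrazolium signal and RNA recovery, increasingly so with time. Neither happens. Tetrazolium reduction measures metabolic activity rather than cell number, but comparable RNA yields independently argue against a depleted culture being masked by more active survivors. Cell death is therefore an unlikely explanation.

You can conclude that, at this dose and these times, two preparations provoke a transcriptional response in living olfactory mucosa cells without appreciable cytotoxicity, and that the response includes genes for mitochondrial energy metabolism. The matched vehicle accounts for the DMSO. The third preparation has much less effect on transcription under the same conditions.

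Because you dosed by exhaust volume, this ranks the extracted particle material per litre of exhaust. The third engine/fuel combination is the least active on that basis, whether it emits less material or less potent material.

Report the result as a sublethal, exhaust-dependent change in gene expression in cells from Alzheimer's donors, giving the direction and size of the changes against each donor's own vehicle control. If you want to extend the claim to altered respiration, oxygen consumption is the next measurement.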